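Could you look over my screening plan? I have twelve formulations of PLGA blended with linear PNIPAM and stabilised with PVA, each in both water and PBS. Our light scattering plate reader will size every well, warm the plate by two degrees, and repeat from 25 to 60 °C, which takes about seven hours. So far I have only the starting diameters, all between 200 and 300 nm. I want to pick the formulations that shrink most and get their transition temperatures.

Split this into two experiments. Your scan averages under 0.1 °C/min, and the hot size of uncrosslinked PNIPAM particles depends on how quickly they cross the transition. A formulation capable of halving its diameter might barely move. In water, extra time at the top will not recover the difference.

1. Use one concentration throughout. Take five readings about ten seconds apart at 25 °C, and inspect volume distributions for peaks near 10–25 nm, which suggest free polymer.
2. Take the samples to 60 °C without stopping, at about 10 °C/min or faster. Measure the real rate with a probe in a spare filled well. If the plate cannot manage this, use a preheated cuvette instrument.
3. Allow about 30 seconds at temperature, longer if water samples drift, and collect five more readings.
4. Heat PBS samples a few at a time alongside water controls, and read immediately. Salt can keep hot PNIPAM aggregating for hours, which would penalise wells read last. Behaviour of these blends in salt is not established, so those controls matter.
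5. Cool to 25 °C, confirm that the starting distribution returns, and complete three to five cycles. PBS precipitates may need a long spell in the cold.
6. Obtain transition temperatures from another plate, reading at every degree from 30 to 36 °C, then at 38, 40 and 60 °C. Its effective rate is step size divided by total ramping, holding and reading time. Expect larger final particles.
7. Where the runs disagree, use continuous ramps from 0.1 °C/min to your maximum, resetting at 25 °C each time. Fit hot diameter = a − b·log₁₀(rate), checking that this suits each formulation.
8. Rank the jump results by 100 × (1 − hot diameter/cold diameter), stating rate, weighting, medium and time since heating.

Formulations low in PVA may change little even with a jump, but give every candidate one before discarding it.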